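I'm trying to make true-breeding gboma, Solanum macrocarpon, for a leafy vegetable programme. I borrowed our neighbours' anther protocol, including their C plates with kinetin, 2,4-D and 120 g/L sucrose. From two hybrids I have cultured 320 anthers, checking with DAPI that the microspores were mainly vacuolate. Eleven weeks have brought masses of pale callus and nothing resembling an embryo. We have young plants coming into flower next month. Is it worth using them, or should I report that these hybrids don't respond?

Use them, but change the induction medium. So far you have shown only that these hybrids callus on C. In the related common eggplant, genotypes that behave this way can form embryos directly, in about a month, on a weaker, low-sugar medium without auxin. That comes from one breeding family, and I can't promise it carries over to gboma, so begin small.

1. Prepare the alternative. Each litre takes 2.2 g MS with vitamins, 15 g sucrose, 2 mg zeatin riboside and 7 g Gelrite. Pour C plates as controls.
2. Match anther length to the vacuolate stage in each new donor. Don't borrow lengths from another species.
3. Hold buds at 4 °C for 24 hours and surface-sterilise. Distribute anthers concave side down, with three replicates of 15 per hybrid per medium, making 180 altogether.
4. Keep them unlit at 35 °C for eight days. Continue at 25 °C with diffuse light for 16 hours a day.
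5. Following induction, move them every 15 days to fresh R medium (per litre, 4.55 g R basal preparation, 30 g sucrose, 0.1 mg kinetin and 8 g agar). Grow cotyledonary embryos on the step 1 alternative minus zeatin riboside.
6. Inspect from week one through two months. Score callus and embryos independently, since a combined response rate would hide the very difference you need. Verify globular structures in sections and reject growth from the severed filament.
7. Run flow cytometry on regenerants. Genotype them too, because diploids can be either somatic or spontaneously doubled. True doubled haploids should be heterozygous at under about 5% of the donor's heterozygous markers.

If normal embryos appear, divide the number you need by the yield per plated anther, remembering that fewer than half may become established plants. If neither medium works, report no embryos under these two conditions.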